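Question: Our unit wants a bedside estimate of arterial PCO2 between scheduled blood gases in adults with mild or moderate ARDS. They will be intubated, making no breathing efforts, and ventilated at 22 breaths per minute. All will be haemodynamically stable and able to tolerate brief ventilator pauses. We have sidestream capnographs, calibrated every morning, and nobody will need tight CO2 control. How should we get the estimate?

Best answer: Analyser drift is the usual worry, but your daily calibration covers that.

Think instead about reading a system while it is being cycled quickly. If some parts respond slowly, each sample may underrepresent them. The resulting shortfall looks like a permanent property, although it can depend on how much time you allow.

Here the sample is the end of a short breath, which in ARDS averages about 11 mm Hg below arterial PCO2. The gap grows with hypercapnia, so even adding a constant can hide high values. Given time, alveolar gas probably mixes and approaches venous PCO2, while closed units reopen and slow ones empty.

Whatever the mechanism, the gap doesn't behave as fixed dead-space dilution, because a long hold and a long expiration remove it on average. Note the ordinary value, then set 10 breaths per minute with an inspiratory-to-expiratory ratio of 1:2, giving a 4-second expiration. Leave inspired oxygen alone. Hold at end-inspiration for 10 seconds, release, and read PCO2 at the end of the first exhalation. Check for a plateau and an effort-free flow trace, then restore the settings.

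Expect the reading to exceed arterial by 1–2 mm Hg, with individual errors of about ±6.5 around that. The evidence is thin, so compare it with your scheduled gases, drawing the blood just before the hold.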